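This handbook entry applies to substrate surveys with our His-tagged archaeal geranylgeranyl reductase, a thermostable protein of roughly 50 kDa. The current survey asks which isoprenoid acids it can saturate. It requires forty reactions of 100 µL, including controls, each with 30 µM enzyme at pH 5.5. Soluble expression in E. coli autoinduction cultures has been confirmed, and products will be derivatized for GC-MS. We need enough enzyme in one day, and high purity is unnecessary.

Do not heat-enrich this enzyme. It can remain soluble at neutral pH yet largely precipitate at pH 5.5, hiding real substrates.

1. Calculate mg = µM × mL × kDa / 1000, which gives 6 mg. Expect roughly 0.15 mg per millilitre of optimized culture, so grow over 40 mL.
2. Lyse for an hour at 37 °C in 0.1 M Tris pH 8.0, 1 mg/mL lysozyme and 0.1 mM PMSF, then clarify.
3. Bind to cobalt or nickel resin and wash with neutral buffer, removing host material without heat.
4. Elute in a little 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Acidic elution lowers recovery, and imidazole can disturb derivatization.
5. Acidify only at assembly, using 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Start with 65 mM fresh dithionite and incubate for 80 minutes at 37 °C. Measure the pH, because the eluate buffers too.
6. Run one known-substrate reaction before the rest, since the evidence behind this procedure is limited. Confirm turnover, centrifuge, and compare supernatant and pellet by SDS-PAGE.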